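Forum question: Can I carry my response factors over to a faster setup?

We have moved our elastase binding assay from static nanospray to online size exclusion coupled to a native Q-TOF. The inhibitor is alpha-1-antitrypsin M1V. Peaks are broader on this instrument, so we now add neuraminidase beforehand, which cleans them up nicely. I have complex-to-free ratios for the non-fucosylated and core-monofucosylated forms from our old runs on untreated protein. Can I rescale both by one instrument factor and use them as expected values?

Best answer: You would overpredict the fucosylated form's relative binding. Its fucose survives neuraminidase, but its advantage does not, apparently because it works through the glycan's sialylated tips. Give matching desialylated M1V forms one expected ratio, measured on the new setup. To check, calculate R = complex/free intensity and F = R(monofucosylated)/R(non-fucosylated) in three independent experiments. Expect F near one. Wherever peaks resolve, run untreated protein alongside at the same substoichiometric elastase dose. Digestion changes function, so repeat this check for any other protein or variant.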